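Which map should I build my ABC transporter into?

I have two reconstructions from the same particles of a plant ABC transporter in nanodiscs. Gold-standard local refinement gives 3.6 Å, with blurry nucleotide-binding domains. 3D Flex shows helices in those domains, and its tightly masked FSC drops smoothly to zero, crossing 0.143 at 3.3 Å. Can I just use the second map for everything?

Best answer: Take the mask off before deciding. One deformation model generated both Flex halves, so they may share overfitted background noise that your mask cuts away. Recalculate both reconstructions' FSCs using unfiltered, unmasked halves.

Does only the Flex curve level off above zero or climb toward Nyquist? Then distrust detail from that point onward. Use that map solely to dock the mobile domains, low-pass filtered to their local resolution and well short of the anomaly. Refine the complete transporter against your conventional map with reference restraints. With a clean curve and better density, Flex is usable throughout.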